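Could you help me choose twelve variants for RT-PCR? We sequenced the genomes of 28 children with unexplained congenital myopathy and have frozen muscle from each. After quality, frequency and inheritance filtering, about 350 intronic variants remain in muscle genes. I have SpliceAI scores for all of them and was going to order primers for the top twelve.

Your top twelve could omit branchpoint variants, which can damage splicing yet score zero, beyond the reach of a gentler cutoff. Run all 350 through BPHunter. Keep substitutions and deletions hitting a branchpoint or the two preceding bases that score at least 3 there. Rank these separately, led by whole-motif deletions and changes at the branchpoint or its −2 position. Also flag new acceptor dinucleotides between the branchpoint and natural acceptor, even weak ones. Reserve primer pairs for both groups beside your SpliceAI picks, and never re-sort the combined list by SpliceAI.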